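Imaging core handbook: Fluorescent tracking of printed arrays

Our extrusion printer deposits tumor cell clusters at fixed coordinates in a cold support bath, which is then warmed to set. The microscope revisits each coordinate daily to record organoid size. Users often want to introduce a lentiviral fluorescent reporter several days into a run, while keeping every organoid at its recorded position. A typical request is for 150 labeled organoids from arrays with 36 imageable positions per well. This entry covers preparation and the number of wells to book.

Print into a 1:1 mixture of Matrigel and dilute alginate microgels. Set Matrigel alone permits almost no transduction, whereas this composite can yield close to nine positive organoids in ten. Neither Matrigel's behavior nor bulk alginate's mesh size predicts this, and the mechanism remains unsettled.

1. Prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate. Add acetic acid dropwise at 1:500 and stir overnight at 1,000 rpm. The acid releases calcium, which crosslinks the alginate.
2. Blend for one minute, strain through 100 µm to remove large fragments, and pellet at 20,000g for 20 minutes.
3. Neutralize and equilibrate through two overnight medium exchanges so that cells tolerate the slurry, then pellet again.
4. Mix packed slurry 1:1 with Matrigel at 4 °C to prevent early setting. Do not increase the alginate. Using 1 wt% microgels stiffens the bath, a 2:1 ratio slows stress relaxation, and either can alter morphology. The correct mixture should relax about 95% of its stress within an hour at 10% strain.
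5. Print at one shallow depth, because deep organoids grow poorly. Set at 37 °C for 5–10 minutes.
6. Add vector to the overlying medium, which leaves positions undisturbed. Pilot dose and exposure with pure Matrigel, suspension-transduced and vector-free controls, since the evidence extends only to breast cancer organoids and one reporter.
7. After a few days, score positive organoids and labeled cells within each, across depths. If only the suspension control works, check dose, depth and microgel preparation.
8. Divide the target by the product of imageable organoids per well and positive fraction. Begin with 0.8–0.9 and replace it with your pilot value. Here, 150 / (36 × 0.8) rounds up to six wells.

A positive organoid may contain unlabeled cells. Users who need uniform expression should transduce in suspension and select before printing.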